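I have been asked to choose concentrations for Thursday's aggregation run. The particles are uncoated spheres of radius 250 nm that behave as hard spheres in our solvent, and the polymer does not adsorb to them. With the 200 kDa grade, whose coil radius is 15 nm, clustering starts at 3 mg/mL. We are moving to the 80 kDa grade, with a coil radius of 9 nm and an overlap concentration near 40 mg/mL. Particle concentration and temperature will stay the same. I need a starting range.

Shorter chains make me pause, because simple scaling can fail badly on polymer-grafted particles. For PEG-grafted latex, very short PEG can need tens of times the long-chain dose, possibly because the coils enter the soft coat and its repulsion masks their attraction.

My spheres have no coat to penetrate, and they already behave as hard spheres. I can use the standard depletion estimate without borrowing a multiplier from grafted latex.

The contact attraction is about 2πRnδ² in units of kT, where R is particle radius, n is chain number density and δ is coil radius. Since n is proportional to mass concentration divided by molecular weight, equal attraction requires a new concentration of 3 × (80/200) × (15/9)², or about 3.3 mg/mL. That is far below overlap, so the dilute formula is appropriate.

I will prepare 0, 2, 3, 4, 5 and 7 mg/mL, allowing some room because a narrower attraction may need to be slightly deeper. Then I will refine around the first sample that clusters and check that dilution reverses it.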